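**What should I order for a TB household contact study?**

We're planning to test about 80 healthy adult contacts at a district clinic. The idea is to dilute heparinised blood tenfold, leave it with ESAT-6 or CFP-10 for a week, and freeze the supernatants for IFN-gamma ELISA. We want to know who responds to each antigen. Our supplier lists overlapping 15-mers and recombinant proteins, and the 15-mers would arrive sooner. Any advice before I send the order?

**Best answer**

Wait for the proteins, and use them at 5 µg/mL in 1 mL cultures. The 15-mers look like an equivalent purchase because they do just as well in overnight ELISpot. After a week in tenfold diluted blood, though, they leave most exposed people at or near zero. Expect two to three times as many responders with protein.

Also order an irrelevant protein from the same production process, with comparable endotoxin, since some of that extra IFN-gamma could be nonspecific. Take your cutoff from unexposed volunteers.

Not every lab gets the same result, so buy a little of each pool for a pilot. Culture blood from a few known responders and unexposed people for seven days with pools, proteins and the control protein, and make sure the pools work overnight. Sort out any signal in the controls before continuing.

If you can only get peptides, switch to overnight ELISpot on isolated mononuclear cells, at 3 µg/mL per peptide. Otherwise, send protein to the clinic unless the pools pass that pilot.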